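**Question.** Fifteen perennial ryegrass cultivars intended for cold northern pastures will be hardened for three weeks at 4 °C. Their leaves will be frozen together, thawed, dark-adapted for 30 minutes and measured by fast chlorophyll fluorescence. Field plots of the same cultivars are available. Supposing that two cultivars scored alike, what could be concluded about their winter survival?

**Model answer.** Unequal light exposure just before measurement is an unlikely problem, since all leaves are dark-adapted alike. The weaker point is that one convenient growing regime stands in for real life. Prior conditions leave physiological states that persist into an assay and can conceal a response. Cells grown in abundant glucose can show almost no oxidation of the protein p53 by peroxide, probably because they reverse it quickly.

Here the chamber takes the place of the growth medium. It supplies cold without frost, so the tie might hide a real difference, and a vulnerable cultivar could be recommended.

Equal survival therefore can't be inferred. In wheat and triticale, this assay predicts best with leaves taken in late winter, after weeks of natural freezing. Ryegrass may or may not behave likewise. To find out, collect undamaged field leaves at that stage, before spring growth, and compare both field and chamber rankings with survival. Also see whether reaction-center density, trapping and electron transport all correlate negatively with dissipation across cultivars. In those cereals, positive or mixed signs call for later sampling, but the survival data must establish whether that rule serves for ryegrass.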